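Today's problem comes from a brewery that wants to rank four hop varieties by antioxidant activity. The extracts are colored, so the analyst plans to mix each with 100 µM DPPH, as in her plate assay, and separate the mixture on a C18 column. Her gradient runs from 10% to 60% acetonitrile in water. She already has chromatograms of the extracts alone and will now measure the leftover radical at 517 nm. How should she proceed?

Notice that the radical must travel through a column that starts at 90% water. Such gradients convert DPPH to its reduced form, DPPH-H, with no help from the hops. The loss can amount to a few tenths of a millimolar, and sometimes even 1 mM leaves no peak. At 100 µM, she may have no control to divide by. A faster run will hardly help, because water content matters much more than time.

So she first injects methanolic DPPH alone, from 0.5 to 3 mM in 0.5 mM steps, with her actual gradient and injection volume and no acid in the eluent. She divides the radical area at 517 nm by the earlier DPPH-H area at 330 nm, then plots that ratio against concentration. It climbs and then flattens. Once she has excluded detector saturation, she works on the flat part.

A final 2.5 mM is a sensible first guess, but that figure rests on one column, so her own plot decides. Only then does she scale up the extracts and compare varieties.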